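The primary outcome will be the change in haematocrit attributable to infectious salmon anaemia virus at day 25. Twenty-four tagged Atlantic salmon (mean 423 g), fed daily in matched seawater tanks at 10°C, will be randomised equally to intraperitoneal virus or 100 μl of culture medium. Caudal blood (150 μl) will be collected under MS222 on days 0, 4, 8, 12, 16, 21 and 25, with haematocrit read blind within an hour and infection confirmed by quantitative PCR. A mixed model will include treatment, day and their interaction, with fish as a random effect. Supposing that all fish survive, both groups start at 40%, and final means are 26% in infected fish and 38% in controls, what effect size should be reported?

Haematocrit falls by 14 percentage points in infected fish and by 2 in controls. The effect of the virus is the difference between these changes, estimated by the treatment-by-day contrast for day 25 against day 0.

Repeated bleeding could contribute to both falls, but the amount is small. The six samples preceding the final one remove 0.9 ml from a blood volume of roughly 15–20 ml, or about 5–6%. Even with no red cell replacement, this would lower a haematocrit of 40% by only about 2 points, which is consistent with the control decline. Both groups are bled identically, so that loss is subtracted. Infected fish might replace cells more slowly, but so small a withdrawal leaves little room for this to inflate the difference.

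The reported effect will be (26 − 40) − (38 − 40), a reduction of 12 percentage points in haematocrit attributable to infection at day 25, with its 95% confidence interval from the mixed model.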